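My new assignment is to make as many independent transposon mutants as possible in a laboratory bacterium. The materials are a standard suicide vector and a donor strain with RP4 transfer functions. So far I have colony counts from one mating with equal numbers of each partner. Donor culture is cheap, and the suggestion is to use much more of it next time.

More donors could leave me with fewer mutants. Natural RP4 makes its new host resist further mating, but this vector lacks that exclusion function, so repeated contacts can be fatal.

I will restore it by placing trbK within the transposon, behind a promoter and ribosome-binding site my recipient recognises. Because the benefit varies by host, I will try both versions in triplicate at 1:1, 10:1 and my intended ratio, keeping recipient numbers and duration constant. I will choose by absolute mutant count, since the mutant fraction among survivors conceals deaths.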